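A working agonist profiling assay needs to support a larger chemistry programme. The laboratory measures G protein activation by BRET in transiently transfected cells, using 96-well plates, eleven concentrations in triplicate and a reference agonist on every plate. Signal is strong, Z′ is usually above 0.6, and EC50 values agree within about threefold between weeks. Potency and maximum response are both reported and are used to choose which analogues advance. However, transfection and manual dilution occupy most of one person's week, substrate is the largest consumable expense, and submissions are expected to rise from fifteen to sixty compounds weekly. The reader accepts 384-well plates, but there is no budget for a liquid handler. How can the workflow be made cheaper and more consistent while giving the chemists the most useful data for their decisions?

I'd move to 384-well plates and frozen, assay-ready cells from one large transfection, qualifying each batch with the reference agonist. Start around 10,000 to 20,000 cells in 30 to 40 µL, and titrate substrate downwards. A stable line is worthwhile if the programme will run for years.

Keep eleven concentrations, since chemists need both potency and maximum, but use single wells on two separate days. Sixty compounds then need about six plates weekly, including controls. Request DMSO stocks in a standard plate layout and dilute with a multichannel pipette. Single-concentration triage only pays if many submissions are inactive.

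Report pEC50 and maximum relative to each plate's reference, repeating disagreements and leading compounds. Before switching, compare about ten known compounds in both formats, including partial agonists, whose maxima expose expression changes. Amplification can make weak agonists look full. This varies between systems, so check one on every plate. If it matches the reference maximum, rank efficacy with less receptor or a less amplified readout.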